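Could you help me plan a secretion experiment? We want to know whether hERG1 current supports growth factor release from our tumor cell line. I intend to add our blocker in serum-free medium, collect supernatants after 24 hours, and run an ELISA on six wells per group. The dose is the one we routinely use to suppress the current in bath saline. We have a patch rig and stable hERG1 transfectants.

Start at the rig, and let recordings of incubated medium decide your doses. A concentration that works in saline can become much weaker in medium within minutes. Omitting serum and adding the drug fresh do not guarantee protection, so your current design could miss a real dependence on hERG1.

1. Choose several concentrations, from your routine dose up to a few dozen times that amount. Prepare each in fresh saline, in assay medium held at 37°C for 15 minutes, and in assay medium left on cells for 24 hours. Include medium without drug.
2. Perfuse each solution over voltage-clamped transfectants. Hold at 0 mV for 10 seconds, then measure the tail at −120 mV. Confirm that conditioning at −70 mV largely removes it.
3. Calculate percent block as 100 × (1 − tail with drug / tail without drug). Weakness in the 15-minute sample points to the medium itself, and additional loss overnight points to breakdown or depletion.
4. Run the ELISA experiment over a range that includes a dose whose 24-hour sample still blocks strongly. This choice matters most. If the current supports release, secretion should fall as block in medium rises.
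5. Check specificity, because hERG blockers can also inhibit EAG channels. A line with those relatives but no hERG1 should secrete normally at your highest dose. Repeat with another blocker, express secretion per cell, and assay a second product to catch general suppression.

The loss of potency has been documented only narrowly and its cause is unsettled, so your recordings must tell you whether any increase is needed. If secretion stays flat despite strong, verified block, you have evidence against a role for the current. Without that verification, even six identical wells leave the question open.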